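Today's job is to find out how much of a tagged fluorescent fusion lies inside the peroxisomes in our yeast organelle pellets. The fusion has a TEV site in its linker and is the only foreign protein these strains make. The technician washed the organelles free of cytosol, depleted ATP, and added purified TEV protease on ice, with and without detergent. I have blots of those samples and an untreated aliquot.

I should divide the full-length signal after protease alone by the untreated signal, which gives the protected fraction. Protection becomes doubtful when living cells make both reporter and protease, since the two probably enter peroxisomes together. That would call for tracking the severed fragment's location. Here they first met after import had stopped, so nothing could carry the enzyme in. Provided the detergent sample is fully cut, I can read the surviving band as enclosed reporter, remembering that broken organelles will lower the estimate.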